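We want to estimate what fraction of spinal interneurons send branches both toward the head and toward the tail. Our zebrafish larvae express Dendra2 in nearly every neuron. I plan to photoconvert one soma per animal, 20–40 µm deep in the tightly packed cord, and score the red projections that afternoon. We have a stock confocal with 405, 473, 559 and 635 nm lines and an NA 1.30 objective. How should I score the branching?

Score only animals whose side views show exactly one red soma. With 405 nm, vertically adjacent neurons also convert, and two oppositely directed axons can resemble one branching cell.

Mark by primed conversion on your existing microscope. Through the NA 1.30 lens, rapidly scan the soma's interior with simultaneous 473 nm (2–4 µW) and 635 nm (1–2 mW) light, measured at the sample. Expect roughly 4–8 µm of axial spread, though tissue evidence is sparse. After 2–4 hours, count only branches you can trace back to that soma.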